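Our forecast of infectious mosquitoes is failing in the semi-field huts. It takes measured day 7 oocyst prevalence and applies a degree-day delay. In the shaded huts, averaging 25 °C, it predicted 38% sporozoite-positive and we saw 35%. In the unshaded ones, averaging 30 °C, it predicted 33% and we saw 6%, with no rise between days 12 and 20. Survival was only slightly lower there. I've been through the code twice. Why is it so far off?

Your code is probably fine, but the model assumes that oocysts always deliver sporozoites and that warmth only speeds them up. For Plasmodium falciparum in Anopheles gambiae, nearly all oocyst-positive females become gland-positive at 25 °C, but that share can collapse above about 28 °C, even without afternoon peaks. The plateau argues against a delay, and similar survival against mortality.

Dissect midguts and glands from about 30 females per hut type around day 14:

- Small or degenerate oocysts indicate arrested development, my best bet.
- Ruptured oocysts with empty glands suggest failed invasion or sporozoite survival.

Multiply your forecast by an oocyst-to-gland success fraction (plateau sporozoite prevalence divided by oocyst prevalence), roughly 0.9 shaded and 0.2 unshaded, keeping the delay separate. The threshold is uncertain for other species and fluctuating temperatures, so fit the fraction against hourly resting-site temperatures and validate on another batch. If dissections are ambiguous, move half an unshaded batch into shade on day 7. Recovery would implicate late heat exposure.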